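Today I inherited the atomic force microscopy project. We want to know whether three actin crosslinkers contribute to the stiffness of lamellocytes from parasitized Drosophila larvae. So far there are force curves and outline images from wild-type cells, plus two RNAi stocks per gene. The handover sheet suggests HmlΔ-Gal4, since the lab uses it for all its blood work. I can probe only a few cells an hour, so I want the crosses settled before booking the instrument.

What matters most is that the cell under my cantilever has actually lost the protein. HmlΔ-Gal4 is silent in lamellocytes, so unchanged stiffness would tell me little. I could reach for atilla-Gal4, but it comes on only as they differentiate. I will order Tep4-Gal4, Bloomington 76750. It is usually filed under progenitors, yet it drives more strongly in lamellocytes than atilla-Gal4 does.

I will cross it at 25°C to all six hairpins, with luciferase and Rac2 RNAi alongside. Stellate Rac2 lamellocytes will be my sign that the system works. An Arp2/3 hairpin cannot give me that sign, because this cell type keeps its outline without the complex.

Depletion with this driver is established for Frl and WAVE, so I cannot assume it for crosslinkers. Wherever I can get antibodies, I will fix part of each bleed and look for faint Atilla-positive cells beside normally stained plasmatocytes. If a cross yields few lamellocytes, I will suspect a progenitor requirement and repeat it with a later driver. Then I can book the instrument.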